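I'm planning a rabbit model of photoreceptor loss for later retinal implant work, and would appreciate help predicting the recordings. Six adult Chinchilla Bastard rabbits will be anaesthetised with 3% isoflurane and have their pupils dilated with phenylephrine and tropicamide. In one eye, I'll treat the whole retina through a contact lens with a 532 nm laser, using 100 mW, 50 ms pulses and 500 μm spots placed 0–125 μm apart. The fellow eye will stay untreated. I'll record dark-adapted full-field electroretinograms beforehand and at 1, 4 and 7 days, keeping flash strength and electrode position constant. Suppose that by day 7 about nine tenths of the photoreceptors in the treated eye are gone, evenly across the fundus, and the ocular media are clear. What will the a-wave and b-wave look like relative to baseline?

I'll start with whether heat could destroy the inner retina too. Each pulse delivers 5 mJ over about 0.002 cm², or 2.5 J/cm², absorbed mainly in the pigment epithelium and choroid. I estimate a rise of roughly 20–30 °C there, which suggests a mild burn. Heat diffuses roughly 85 μm in 50 ms, comparable to the distance to the bipolar cells, but they should experience a considerably smaller rise, and thermal injury depends very steeply on temperature. Each spot cools over a few tenths of a second, so accumulation should be modest at ordinary manual firing rates. Some inner damage is possible, but with nine tenths of the input already gone, it could only reduce an already small b-wave.

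Then I wonder whether convergence could preserve the b-wave. The a-wave scales approximately with the number of working photoreceptors, whereas bipolar cells pool many rods and saturate, so scattered survivors might drive a disproportionate response to bright flashes. Here, though, a rod bipolar cell collects over a few tens of micrometres, while each lesion spans 500 μm. Survivors will lie mostly in strips and islands between burns, leaving most bipolar cells with no input. Sparing at the edges should be minor, and a week is too short for rewiring to bridge lesions that wide. Both waves should therefore roughly follow the surviving area.

I expect both waves to be severely reduced by day 7, with the a-wave at roughly a tenth of baseline and the b-wave at roughly a tenth to a fifth. For illustrative baselines of 100 and 250 μV, that means about 10 μV and 25–50 μV, possibly with delayed peaks, and dim-flash responses may disappear into noise. Most of the fall should be evident on day 1, while the fellow eye stays near baseline. Because the b-wave falls from lost input alone, inner retinal survival for the implant work will need to be judged by histology.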